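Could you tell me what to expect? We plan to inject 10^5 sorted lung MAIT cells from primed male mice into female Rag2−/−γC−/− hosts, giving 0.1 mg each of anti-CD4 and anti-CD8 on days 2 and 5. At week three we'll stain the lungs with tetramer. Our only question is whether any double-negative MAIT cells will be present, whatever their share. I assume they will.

The sex mismatch might suggest rejection, but your hosts have no T, B or NK cells to carry it out.

You are, however, forecasting a graft's contents from the antibody targets it carries. That can mislead when cells expand after a short treatment, because targeted ones need not stay depleted. With this regimen, CD4+ and CD8+ MAIT cells persist in roughly normal proportions, for unknown reasons, while conventional T cells disappear.

For that to upset a prediction, the prediction must depend on the targeted subsets being gone. Yours concerns only the presence of double-negative cells, which bear neither target and will be there whether or not the others persist.

So expect to find them, alongside CD4+ and CD8+ MAIT cells that make no difference to your answer. Keep both doses and stain at week three as planned.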